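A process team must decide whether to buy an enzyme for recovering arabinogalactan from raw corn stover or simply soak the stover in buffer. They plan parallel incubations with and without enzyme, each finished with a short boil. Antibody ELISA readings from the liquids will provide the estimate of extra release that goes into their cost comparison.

Start with what each liquid contains. Raw grass sheds some arabinogalactan unaided, giving signal B, and the enzyme adds E. At one dilution, within the assay's linear range and after blank subtraction, the soak reads B and the digest reads B + E.

Brief heating can remove much of this signal, along with that of rhamnogalacturonan-I, probably as protein-linked glycans precipitate. If fractions f and g survive in the digest and soak, then:

Apparent benefit = f(B + E) − gB = fE + (f − g)B.

Even equal losses shrink the benefit to fE, and unequal losses can push it either way. The purchase would rest on a distorted figure. The evidence is only qualitative and supplies no values for f or g.

The team should therefore avoid the loss. They should cool both incubations on ice for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter cold at 0.2 µm, and freeze aliquots at −80 °C. Extra soaks should be heated for comparison. Unless these match unheated soaks within replicate variation, only unheated readings belong in the costing.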